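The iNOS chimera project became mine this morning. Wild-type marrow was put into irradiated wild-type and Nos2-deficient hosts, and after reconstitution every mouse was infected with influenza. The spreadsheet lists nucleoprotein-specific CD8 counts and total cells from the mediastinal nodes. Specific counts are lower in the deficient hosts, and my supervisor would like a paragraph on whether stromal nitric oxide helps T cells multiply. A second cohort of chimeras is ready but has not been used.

I cannot write that paragraph yet, because those precursors may never have reached the node. After irradiation, iNOS-deficient hosts can lose inflammatory lymphocyte trapping that intact knockouts retain, which could make a suppressor look like a helper. Support for this is limited, so I need to measure it here. The spreadsheet has no resting baseline to measure against.

I will split each chimera type in the second cohort into infected and mock-treated mice, and do likewise with unirradiated animals of both genotypes. I will collect the same nodes before effectors exit. Each group's swelling is its infected geometric mean cell count divided by its mock value, calculated for all cells and again for bystanders. The group-by-infection interaction on log counts, with confidence intervals, will tell me how far the groups differ.

If deficient hosts stay near one while controls enlarge, I will write "unresolved" and propose stromal deletion without irradiation. If all swell similarly, I can interpret the specific counts, while checking that chimeras and intact mice agree in direction.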